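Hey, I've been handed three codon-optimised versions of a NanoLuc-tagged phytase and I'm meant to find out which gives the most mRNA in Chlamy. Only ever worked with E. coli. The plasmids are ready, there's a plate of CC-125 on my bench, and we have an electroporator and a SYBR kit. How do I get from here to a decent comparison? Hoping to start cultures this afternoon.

Compare pools of transformants, because random integration makes single clones vary enormously. Allow four weeks.

1. Today, inoculate 50 mL TAP and shake in light at 25 °C. Check the plasmids' algal marker.
2. At 1 to 2 million cells/mL, concentrate 100-fold and electroporate about 1 µg linearised plasmid, three times per construct. CC-125 needs a protocol for walled cells.
3. Recover overnight in dim light, then select for 7 to 10 days.
4. Screen about 160 colonies per transformation for NanoLuc in microplates. Non-expressers can mask mRNA differences, though their share varies between labs.
5. If most express throughout, pool everything per transformation. Otherwise pool each one's top five, reporting them as top expressers alongside the fraction positive. Grow for three days and extract RNA.
6. Treat with DNase, reverse transcribe and run qPCR against CBLP, including no-RT controls, since DNA can swamp weak expression.

Order primers now for a transcribed region identical in all three versions. Switch to UVM4 if NanoLuc is barely detectable even in the best clones.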